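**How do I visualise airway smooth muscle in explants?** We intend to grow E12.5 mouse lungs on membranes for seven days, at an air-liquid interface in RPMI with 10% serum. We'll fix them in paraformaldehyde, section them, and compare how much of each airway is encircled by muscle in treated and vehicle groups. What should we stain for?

**Best answer:** You'll be relying on an embryonic marker after a long spell in culture, and that can go wrong when a protein's expression stops matching its usual cell type. In this very system, WT1 and ALDH1A2 don't reliably outline mesothelium, and KDR is a poor guide to vessels, so normal controls can appear damaged.

The trouble affects particular markers, however, and you want smooth muscle. ACTA2 and TAGLN both keep patterns resembling those in the embryo under your conditions. Use either in the ordinary way, with your usual staining and vehicle controls. Measure the stained fraction of each airway's circumference on coded sections, and average within each lung.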